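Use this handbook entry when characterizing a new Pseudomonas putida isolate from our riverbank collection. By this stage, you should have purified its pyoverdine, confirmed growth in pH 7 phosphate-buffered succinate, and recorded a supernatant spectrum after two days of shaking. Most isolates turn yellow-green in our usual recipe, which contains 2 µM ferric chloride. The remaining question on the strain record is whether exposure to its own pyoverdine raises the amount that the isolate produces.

1. Replace the usual iron with fresh ferrous sulfate. At 2 µM, it can repress synthesis for two shaken days without a chelator. Ferric chloride induces the control, so iron delivery by pyoverdine can disguise stimulation as inhibition.
2. Add 0, 1, 5 or 10 µM pyoverdine to iron-free medium in acid-washed flasks. Adding it first lets it bind iron before precipitation.
3. Dissolve FeSO₄·7H₂O at 27.8 mg per 100 mL, filter at 0.2 µm, and immediately add 2 mL/L, because the stock oxidizes. Keep parallel ferric flasks to reveal the baseline shift.
4. Inoculate lightly to limit carryover, then shake for two days at room temperature.
5. Divide supernatant A400 (1 cm) by 0.019 to obtain µM. Subtract the dose, which also absorbs.
6. Require growth with negligible pigment in the ferrous control, since this behavior is not established across strains. Failing that, titrate to the lowest repressing iron level.
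7. Verify that 1 µM iron alone represses. Stimulation by 1 µM pyoverdine then argues against simple iron withholding, although it does not prove receptor signaling.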